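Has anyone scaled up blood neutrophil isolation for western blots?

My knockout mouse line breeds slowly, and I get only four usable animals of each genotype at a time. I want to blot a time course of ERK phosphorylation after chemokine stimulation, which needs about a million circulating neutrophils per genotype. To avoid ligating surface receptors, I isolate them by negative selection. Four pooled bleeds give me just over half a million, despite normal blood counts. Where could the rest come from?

Deplete the animals' platelets before you take their blood. In mice, platelets commonly ride on neutrophils, and the selection step probably removes the whole cluster. Washing the blood afterward comes too late, since a low-speed spin separates only the platelets that are still free.

After ethics review, deliver a depleting GPIbα antibody intravenously at approximately 2 µg/g, between several hours and a day before the terminal bleed. Aim for a CD41-based platelet count below a tenth of baseline, and minimize handling because of the bleeding risk.

Twice your present harvest or somewhat more is possible, which would cover the blot. The evidence is slight, so try it on spare wild-type mice first, with an isotype group. Count neutrophils before and after isolation to see whether the proportion retained improves. Also check viability, purity, CD62L, CD11b and baseline ERK phosphorylation. If these are unaffected, apply the same treatment to both genotypes.

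Don't bother if few Ly6G-positive cells in whole blood carry CD41, and avoid depletion if signaling within platelet-neutrophil complexes is what interests you.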